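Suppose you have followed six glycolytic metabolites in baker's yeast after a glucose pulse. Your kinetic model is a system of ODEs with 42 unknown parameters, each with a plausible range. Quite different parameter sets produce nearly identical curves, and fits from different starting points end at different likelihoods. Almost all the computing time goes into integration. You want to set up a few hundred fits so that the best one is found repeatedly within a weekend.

Use a trust-region optimizer that solves each step in the plane of the gradient and the Newton direction. Solving exactly over all parameters costs little extra, but with Gauss-Newton, BFGS or SR1 Hessians it usually yields fewer successful starts per gradient evaluation. The exact step probably follows the approximation's errors more closely, including SR1's unhelpful negative curvature.

Given gradient g and approximation B, let v contain the distances to the bounds that −g points toward. Form D = diag(√v), ĝ = Dg and H = DBD + diag(|g|). Orthonormalize ĝ and −H⁺ĝ into Q, replacing the latter with the most negative eigenvalue's eigenvector if H is indefinite. Minimize ĝᵀQq + ½qᵀQᵀHQq with ‖q‖ at most the trust radius, and step by DQq. If this crosses a bound, take the truncated, reflected or constrained gradient step with the best predicted decrease.

Results differ between laboratories, so pilot both solvers from identical starts. Count runs within two negative log-likelihood units of the best pooled fit, and divide by total gradient evaluations. Inspect both count and ratio, and adopt the exact solver if it clearly wins.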